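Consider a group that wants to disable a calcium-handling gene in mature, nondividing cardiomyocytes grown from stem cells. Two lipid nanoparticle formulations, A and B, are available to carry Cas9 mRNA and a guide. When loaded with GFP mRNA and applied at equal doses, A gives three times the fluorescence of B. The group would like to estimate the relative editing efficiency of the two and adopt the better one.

A quick answer of "A, by up to threefold" could be wrong in direction as well as size. To see why, follow how each signal arises.

At dose d, write fluorescence as F = k × d × g, where g is a formulation's efficiency at delivering functional GFP mRNA and k is a shared constant. The screen establishes that g(A)/g(B) = 3.

Write the indel fraction as E = h(d × c), where c is the efficiency of getting both Cas9 mRNA and guide working in one cell, and h is a rising curve that levels off. If c were proportional to g, A would edit at least as well as B, because a rising curve preserves order. Saturation could only shrink the gap.

However, nothing guarantees that proportionality. A long transcript and a small guide may be packaged, protected or released differently from a short reporter. Define q = c/g for each formulation. Then c(A)/c(B) = 3 × q(A)/q(B), and B comes out ahead whenever q(B) exceeds three times q(A). Fluorescence contains no information about q, so no correction to it can recover the order. Cargo effects this large are possible in neurons, although their frequency, and their size in heart cells, are uncertain. E must therefore be measured.

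1. Because c depends on cargo, load both A and B with Cas9 mRNA and the same chemically modified guide, at 1:1 by mass.
2. Because h flattens, use two doses, starting with 125 ng total RNA per 20,000 cells in 100 µL and adding a lower one. Treat at least three wells per condition.
3. Because indels can accrue slowly in nondividing cells, sequence at about two weeks.
4. Calculate R = mean E(A)/mean E(B) at matched dose and time, and record viability. A value above 1 favors A.
5. Repeat with new particles and a new differentiation before purchasing at scale. If R differs from 1 by no more than batch variation, choose by toxicity and cost.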